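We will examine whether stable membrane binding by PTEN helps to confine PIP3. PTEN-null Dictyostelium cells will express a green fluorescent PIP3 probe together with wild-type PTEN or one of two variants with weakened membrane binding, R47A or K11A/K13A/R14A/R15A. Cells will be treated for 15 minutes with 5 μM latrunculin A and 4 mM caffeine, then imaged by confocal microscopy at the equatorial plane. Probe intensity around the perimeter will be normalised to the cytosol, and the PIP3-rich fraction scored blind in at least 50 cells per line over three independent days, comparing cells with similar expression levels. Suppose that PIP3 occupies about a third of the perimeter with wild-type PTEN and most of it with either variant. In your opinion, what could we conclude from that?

The tempting inference is that weaker binding lets PTEN leave the membrane too soon, allowing PIP3 to spread. If that were wrong despite matched expression and blind scoring, the unseen step would be the assumption that the variants remain equally good enzymes once they reach the membrane.

That assumption is doubtful for these residues. Arg47 lies beside the active-site pocket and contributes to handling the negatively charged substrate. The basic stretch from Lys11 to Arg15 belongs to the PIP2-binding motif, which helps activate the phosphatase as well as anchor it. Both variants are therefore likely to lose substantial activity per bound molecule. Since PTEN-null cells already carry PIP3 around most or all of their perimeter, a poorly active enzyme would give the stated result whatever its residence time. Agreement between the variants offers little reassurance, because they share this confound.

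Unequal expression could also broaden the domain, but comparing similarly expressing cells should leave differences too small to explain so large a shift, provided that PTEN itself is matched. That control measures the amount of protein, however, and cannot reveal its activity.

The result would show that Arg47 and the N-terminal basic cluster are needed for normal PIP3 confinement under these conditions. It would not establish that stable membrane binding is the reason, since impaired catalysis probably contributes and could explain the whole effect. Separating the two requires assaying purified variants on soluble substrate and PIP3-containing vesicles, measuring membrane residence, and imaging null and catalytically dead controls alongside them. Restoring confinement with an independent, reversible membrane anchor would support a role for binding, as would losing confinement with a binding mutant shown to retain normal catalysis.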